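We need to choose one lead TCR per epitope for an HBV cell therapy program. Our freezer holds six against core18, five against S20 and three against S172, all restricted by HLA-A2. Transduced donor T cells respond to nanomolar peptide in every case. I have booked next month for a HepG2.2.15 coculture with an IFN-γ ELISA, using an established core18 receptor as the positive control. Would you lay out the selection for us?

Widen the target panel first, because this design could cost you the whole S172 group. Such TCRs can ignore HepG2.2.15 while your core18 control responds strongly. Limited envelope and modest avidity may be responsible, possibly with cell background, although the evidence covers very few receptors.

1. Plate HepG2.2.15, envelope-rich HepG2-SML, and stable HLA-A2 HeLa transiently transfected with full-length, epitope-matched S. Include antigen-negative HepG2 and HLA-A2 HeLa.
2. Add TCR-positive effectors at 1:1 through 1:50. Read viability as well as IFN-γ, since killing can accompany weak cytokine release. Allow 72 hours for the hepatoma lines.
3. For each epitope, mark which targets elicit a specific response from any TCR. Only failures on those targets justify elimination for nonrecognition. If none qualifies, increase antigen and try another background.
4. Remove receptors that attack antigen-negative cells.
5. Rank within epitopes by function, including purified, transduced CD4 cells to expose coreceptor independence.
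6. Verify leads on infected, differentiated HLA-A2 HepaRG. Withdraw hydrocortisone when adding T cells, stop at about two days, and measure IFN-γ, ALT, HBeAg and viral DNA per well.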